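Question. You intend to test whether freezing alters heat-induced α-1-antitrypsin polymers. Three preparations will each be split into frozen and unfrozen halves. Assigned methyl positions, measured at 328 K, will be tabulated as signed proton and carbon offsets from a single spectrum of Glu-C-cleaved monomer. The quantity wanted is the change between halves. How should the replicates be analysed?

Model answer. Every value is measured from a specially prepared proxy, whose quirks enter each offset and could be ascribed to the polymer. Indeed, the Glu-C product lacks four residues of inserted strand, contributing up to 0.3 ppm near the base of sheet A. Identifying polymer-specific shifts would require chymotrypsin cleavage at P1–P1′, with its losses as covalent complex.

Here, though, the same reference position occurs in both signed offsets and cancels exactly on subtraction. It can neither create nor hide an effect of freezing, so keep the Glu-C spectrum. Subtract unfrozen from frozen in each dimension, calculate Δδ = √[ΔδH² + (ΔδC/4)²] from those differences, and report changes that exceed measurement precision consistently across the three pairs.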